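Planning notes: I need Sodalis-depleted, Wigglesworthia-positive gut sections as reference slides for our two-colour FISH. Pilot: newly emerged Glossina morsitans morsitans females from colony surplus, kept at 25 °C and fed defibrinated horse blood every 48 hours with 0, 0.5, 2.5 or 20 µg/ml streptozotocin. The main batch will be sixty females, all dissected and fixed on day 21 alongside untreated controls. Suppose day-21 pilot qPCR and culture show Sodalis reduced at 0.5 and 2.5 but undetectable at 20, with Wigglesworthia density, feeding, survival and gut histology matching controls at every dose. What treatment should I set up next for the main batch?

These slides need to show Wigglesworthia clearly with no Sodalis signal beside it. The two lower doses leave Sodalis behind, and even scattered survivors would make a reference ambiguous, so the only candidate is 20 µg/ml. What I have to settle is whether anything undermines that pilot result.

Could the disappearance be misleading? Culture alone might miss drug-injured cells, but qPCR doesn't require growth, and the two agree. Both also detect Sodalis at the lower doses, so they work on treated flies. Undetectable doesn't prove sterile, yet a population too small for either method is unlikely to contribute much to a thin section. Dead bacteria are an equally poor source of signal, since their ribosomal RNA is unlikely to outlast their DNA.

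Might the treatment change something else on the slide? Streptozotocin can damage animal cells, and losing Wigglesworthia or distorting the bacteriome would defeat my purpose. But Wigglesworthia density and gut histology match the controls at the top dose. Feeding matches as well, so I have no reason to expect different amounts of autofluorescent blood residue. The selectivity also makes sense, because the drug enters through N-acetylglucosamine uptake, which Sodalis relies on, while Wigglesworthia in the gut is sheltered inside bacteriocytes.

That leaves whether the pilot carries over. Rebound after withdrawal, reduced fecundity and effects on offspring would matter if I were founding a line, but every fly will be fixed on day 21, exactly the age I tested. The drug's instability in solution is already built into the pilot outcome, and sixty females from the same colony need no different preparation. Normal survival gives me no reason to enlarge the batch.

I'll set up the sixty newly emerged females on 20 µg/ml streptozotocin in defibrinated horse blood, fed every 48 hours at 25 °C just as in the pilot, and dissect and fix them on day 21 alongside the untreated controls. I'm confident this will give the sections I need.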